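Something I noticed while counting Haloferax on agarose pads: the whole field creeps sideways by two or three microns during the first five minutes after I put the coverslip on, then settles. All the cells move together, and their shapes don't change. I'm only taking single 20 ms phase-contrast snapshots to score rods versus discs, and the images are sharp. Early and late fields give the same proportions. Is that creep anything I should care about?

No, that creep won't affect your counts. A whole field moving together and then stopping is almost certainly the pad settling under the coverslip as surface liquid redistributes. Three microns in five minutes averages just 0.2 nm during a 20 ms exposure, about a thousandth of what you can resolve. Your sharp images, unchanged shapes and matching early and late proportions already cover the checks that matter, so carry on as you are.

If you later want time-lapses or z-stacks, seal the coverslip edges with VALAP and let the pad settle for five to ten minutes first.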